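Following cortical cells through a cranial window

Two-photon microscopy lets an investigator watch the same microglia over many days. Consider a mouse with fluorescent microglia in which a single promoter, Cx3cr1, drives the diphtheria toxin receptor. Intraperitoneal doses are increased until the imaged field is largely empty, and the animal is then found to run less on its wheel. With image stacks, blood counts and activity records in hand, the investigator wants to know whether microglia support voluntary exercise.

The window shows only cortex, but injected toxin circulates everywhere. Peripheral cells, including lung interstitial macrophages, also express Cx3cr1 and may die well before microglia respond. Consult a body-wide expression atlas and collect the organs with strong expression. Give separate groups vehicle, a tenth, a third and all of the brain-effective dose, including receptor-negative controls. Count each candidate population alongside microglia on days 1, 3 and 7, because peripheral cells can recover within a week. Reduced running at a dose that spares microglia argues against their loss being the sole cause.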